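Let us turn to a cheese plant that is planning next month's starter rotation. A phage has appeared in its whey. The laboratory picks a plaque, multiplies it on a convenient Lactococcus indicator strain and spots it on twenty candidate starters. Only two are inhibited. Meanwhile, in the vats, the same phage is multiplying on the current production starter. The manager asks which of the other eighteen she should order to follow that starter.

She shouldn't order yet, because host range depends partly on the strain that last made the phage. Her two sensitive starters could stay two or become something like fourteen. Identical genomes, CsCl purification and matching restriction-modification genes would not rule that out. Evidence for such jumps comes from spots in another species, so she must check. Grow the phage on both the indicator and the production starter, spot at equal titre in triplicate, and follow up zones with dilution plating. Then build the rotation from candidates that resist both stocks.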